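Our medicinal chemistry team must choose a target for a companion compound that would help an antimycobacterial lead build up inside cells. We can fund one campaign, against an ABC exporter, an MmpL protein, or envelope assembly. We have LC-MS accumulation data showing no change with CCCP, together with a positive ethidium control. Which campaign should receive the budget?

The choice depends on what limits accumulation. In a simple steady-state model, A = cP/(P + E), where P describes passive exchange, E describes export, and c collects binding and scaling effects.

CCCP raises A only insofar as it reduces E for this compound under these conditions. Ethidium cannot establish that reduction. Unchanged A therefore leaves MmpL in contention and does not select the ABC campaign. Experimental evidence for such misses is sparse, so test your own candidates.

Depleting a gene could raise A by lowering E or by increasing P. Fixation sets E to zero, while gross leaks can still speed entry during a finite incubation. It also shifts the baseline, which calls for separate live and fixed ratios:

R = A(depleted) / A(undepleted).

Accordingly, deplete each candidate for 18–24 hours and fix half the cells in 4% paraformaldehyde for one hour. Measure A as pellet signal / (initial medium signal × optical density), using internal standards and biological replicates. Provided fixation controls pass and uptake and breakdown are independent of metabolism, R above one only in live cells suggests export. Elevation in both implicates the envelope.

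Favor a pump whose live-only increase is reversed by active protein but not by equally expressed inactive protein.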